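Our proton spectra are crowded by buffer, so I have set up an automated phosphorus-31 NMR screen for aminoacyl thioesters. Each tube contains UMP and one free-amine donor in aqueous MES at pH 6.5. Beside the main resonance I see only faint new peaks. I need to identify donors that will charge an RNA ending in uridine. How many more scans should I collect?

Those peaks arise when acylation of the sugar shifts the resonance of UMP's phosphate. Unfortunately, that reporter also strongly inhibits acylation, probably because its extra charge raises the diol's pKa. More scans would only measure a misleadingly low yield more precisely.

Switch to uridine, which reacts much like RNA's singly charged diester and is barely acylated at its 5′-hydroxyl. Return to proton detection, where H1′ lies well clear of MES, taking care to exclude the nearby uracil H5 signals.

Incubate 20 mM uridine with 200 mM donor in 0.5–1 M MES, pH 6.5, at room temperature for at least a day. Divide the H1′ area of both monoesters plus the bis-ester by that of every uridine species. The 2′-deoxy and dideoxy analogues should stay almost untouched. Keep one UMP tube to test the inhibition yourself, as reports from other labs vary.

Validate hits on labelled duplex RNA with cold denaturing gels near pH 5, including a 3′-phosphate negative control.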